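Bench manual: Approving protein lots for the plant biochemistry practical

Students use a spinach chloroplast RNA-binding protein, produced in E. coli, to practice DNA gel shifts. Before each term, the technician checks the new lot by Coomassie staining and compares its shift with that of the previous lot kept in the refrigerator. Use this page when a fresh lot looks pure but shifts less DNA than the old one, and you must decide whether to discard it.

1. Keep the lot for now. Host RNA can persist through even harsh purification and block DNA binding. It can also decay during refrigeration, which may give the older lot an unfair advantage.
2. Take two aliquots of the new lot, so that age is matched. Hold both at 37°C for 30 minutes, one with buffer and one with 0.5 units of RNase A and 20 units of RNase T1 per 500 ng protein.
3. Establish that the digested protein is still dissolved and RNA-free, or a poor shift will be uninterpretable. Use a stained gel and A260/280, aiming for about 0.5–0.7 after clearing the fragments.
4. Titrate both aliquots against a fixed amount of DNA. This is the deciding test, because finding RNA does not show that it interferes.
5. Add DNA-only, RNase-plus-DNA and both protein-only controls. RNase A can shift DNA, and contaminating DNA can resemble a complex.
6. Approve the lot for use after treatment if it then shifts well with clean controls. If digestion leaves RNA or causes precipitation, try anion exchange or on-column 4–8 M urea washes with refolding. Retest afterward, since recovery of DNA binding is not assured.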